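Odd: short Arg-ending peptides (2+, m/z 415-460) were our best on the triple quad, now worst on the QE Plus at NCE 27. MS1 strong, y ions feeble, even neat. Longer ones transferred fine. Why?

Most likely you are over-fragmenting them. On the QE Plus, peptides like these usually give most fragment signal at a direct collision energy (CE) of 10 to 12, about half what NCE 27 applies here. A triple quad would typically use about 15 to 18 eV, although the scales aren't directly equivalent. Short 2+ peptides break easily, and excess energy turns their longer y ions into small fragments. Longer peptides tolerate more.

1. Switch from NCE to direct CE. Optima vary, so run the neat standards from 10, the minimum, rising by 2 until absolute y ion areas clearly fall. You may see only a decline, in which case use 10. Abundant immonium ions and y1 (m/z 175.119) with no surviving precursor at NCE 27 would also support over-fragmentation.

2. Check that the inclusion list specifies charge 2. Charge 1 raises the energy applied at a given NCE and can cut the scan range off below your best y ions.

3. If both precursor and fragments are weak in MS2 at CE 10, suspect poor isolation. Verify the target m/z and compare your usual window with 4 m/z. A large gain, beyond the extra isotopes, calls for quadrupole calibration and possibly cleaning.

Enter each optimum as CE in the inclusion list and check that your chosen y ions are clean in matrix. The longer peptides can stay at NCE 27. Use separate scans or injections for the ramp, since stepped energy pools the settings into one spectrum. If the y ions stay poor, use targeted SIM at 70,000 resolution, with PRM to confirm identity.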